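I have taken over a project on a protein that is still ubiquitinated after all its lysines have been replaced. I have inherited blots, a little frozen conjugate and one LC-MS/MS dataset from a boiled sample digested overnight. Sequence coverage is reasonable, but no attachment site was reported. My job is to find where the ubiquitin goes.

My first move is to search again, allowing 114.0429 Da on cysteine, serine and threonine. I should not write off cysteine, since even thioesters can come through boiling and trypsin when plentiful. I must check the old reagents, though: DTT breaks thioesters, and iodoacetamide can counterfeit diglycine.

Simply repeating the run would make another blank uninterpretable. The case for survival rests on little evidence, so I need my own positive controls. I will load an E2 and its catalytic cysteine-to-serine variant using E1, ubiquitin and magnesium ATP at pH 7.5 and 37 °C for 30 minutes. Processed without those two reagents, each should yield a localised site that is absent when ATP is withheld.

Even if both work, my scarce sample could lose too much. It will go into SDS at room temperature. If the site stays hidden, I will try three hours of Arg-C Ultra and Lys-C at pH 5 and 37 °C, comparing digests on the controls because this is unvalidated for diglycine. I will also consider thinly spread sites, poorly detected peptides and amino-terminal attachment.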